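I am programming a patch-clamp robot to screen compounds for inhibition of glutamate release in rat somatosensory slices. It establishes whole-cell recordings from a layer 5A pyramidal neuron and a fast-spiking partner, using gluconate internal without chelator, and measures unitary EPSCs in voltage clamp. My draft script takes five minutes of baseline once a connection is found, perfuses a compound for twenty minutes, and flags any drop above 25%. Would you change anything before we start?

Change the timing, or the robot will miss real inhibitors. Dialysing a layer 5A pyramidal cell appears to increase release even with your internal. Responses can almost double within half an hour, so a compound that halves release could look inactive.

Begin with 50-minute untreated runs, delivering two spikes every 7–10 seconds. Look for growing first responses with fewer failures and a falling paired-pulse ratio.

Next, determine which pipette should start the timer. Retain an interneuron for at least 45 minutes and have the robot patch another connected pyramidal cell. In separate runs, exchange only the interneuron. Growth should restart only with a new pyramidal cell, though the evidence is slim enough to warrant your own check.

If that holds, make the script wait until 30 minutes after pyramidal break-in, acquire 50–100 sweeps, and open the valve only if they are flat. Have it reject access resistance changes exceeding 15%. Recalibrate for other ages, temperatures or connections, since even the matching layer 2/3 synapse lacks this drift.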